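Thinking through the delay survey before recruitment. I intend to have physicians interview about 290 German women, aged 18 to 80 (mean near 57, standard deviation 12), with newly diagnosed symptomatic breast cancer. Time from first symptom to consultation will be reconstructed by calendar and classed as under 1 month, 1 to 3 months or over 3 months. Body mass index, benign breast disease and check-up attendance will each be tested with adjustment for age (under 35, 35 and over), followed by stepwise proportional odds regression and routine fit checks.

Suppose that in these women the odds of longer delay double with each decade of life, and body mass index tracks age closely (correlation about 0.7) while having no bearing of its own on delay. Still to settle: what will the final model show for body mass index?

Suppose the finished analysis reports that heavier women delay longer, with age adjusted for and every fit check satisfactory. Since body mass index has no effect of its own here, the association must have entered through something the adjustment left behind.

The age split is the obvious place. With a mean of 57 and a standard deviation of 12, only about 3% of participants, roughly ten women, will be under 35. The other 280 or so are treated as being the same age, although the odds of longer delay differ more than twentyfold between 35 and 80. Within that group, body mass index still tracks age almost as closely as before and serves as its substitute.

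The size of this leak can be estimated roughly. One standard deviation of age multiplies the odds by about 2.3, or 0.83 on the log scale. A correlation of 0.7 passes about 0.58 of that to each standard deviation of body mass index. The crude adjustment and unexplained age variation reduce it to around 0.5. With 290 women reasonably spread across the delay categories, the standard error would be near 0.12, putting the false effect about four standard errors from zero. Errors in recalled dates could weaken it, but would need to halve it to threaten significance.

Stepwise selection would favour this variable because it really does predict delay when exact age is absent. The proportional odds test and routine fit checks could all pass, since they do not test for confounding.

The final model will therefore very probably retain higher body mass index as a significant but spurious predictor of longer delay, with an odds ratio of roughly 1.6 to 1.7 per standard deviation. Age should instead be entered continuously, or as a spline, and forced into every model. The body mass index estimate should then fall to about 1.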